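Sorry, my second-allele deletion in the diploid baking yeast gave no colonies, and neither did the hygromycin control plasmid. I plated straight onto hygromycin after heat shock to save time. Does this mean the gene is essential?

No. The control plasmid failed too, so this experiment says nothing about essentiality. The likeliest cause is the skipped recovery, because cells need time to make the resistance protein before hygromycin stops translation.

After heat shock, spin the cells gently, remove the transformation mix and shake them in 1 ml YPD at 30 °C for three to four hours. Plate half on YPD with 200 to 300 µg/ml hygromycin B, and plate the rest after leaving it overnight at room temperature. Include the control plasmid, a no-DNA control and a dilution on plain YPD.

Poor growth on plain YPD would mean the transformation is killing cells, so shorten the heat shock. If survival is good but the plasmid still fails, streak a known resistant strain to check the plates, then try fresh PEG, freshly boiled carrier DNA and log-phase cells.

Once you have colonies, select for both markers, assuming the first deletion is still marked, since the new cassette can simply replace the old one. Check both junctions and loss of the coding sequence by PCR, as baking strains often carry extra copies.

Suspect essentiality only if the cassette works in the wild-type parent but repeatedly fails to remove the last copy. Then dissect tetrads if the strain gives viable spores, or delete with a covering plasmid and test whether it can be lost.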